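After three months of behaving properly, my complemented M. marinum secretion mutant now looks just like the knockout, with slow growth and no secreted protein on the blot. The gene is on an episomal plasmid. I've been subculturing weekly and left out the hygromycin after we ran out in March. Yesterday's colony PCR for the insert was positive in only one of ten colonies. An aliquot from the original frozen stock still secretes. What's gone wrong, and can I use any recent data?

Most of your cells have almost certainly lost the plasmid without hygromycin.

1. Restart from the frozen stock on fresh hygromycin, usually 50 µg/ml, confirm the insert and secretion, and freeze plenty of aliquots. Return to these monthly.
2. Plate the current culture with and without hygromycin. Far fewer colonies on the drug confirms loss.
3. If you need to work without selection, use an integrating vector such as pMV306.

Treat complementation data since March as unreliable and repeat the key experiments, since loss is gradual and even normal-looking runs may have used mixed populations. Earlier results should stand, as should wild-type versus knockout comparisons. Any samples frozen along the way could help date the loss.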